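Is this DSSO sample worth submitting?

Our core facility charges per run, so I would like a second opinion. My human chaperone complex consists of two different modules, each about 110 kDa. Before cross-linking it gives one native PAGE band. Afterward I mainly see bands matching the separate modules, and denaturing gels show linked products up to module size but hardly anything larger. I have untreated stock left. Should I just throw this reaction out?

Don't toss it without trying gel filtration. Modules that remain paired in buffer after DSSO can still separate during native PAGE. This is sparsely documented, and real dissociation remains possible.

Using physiological buffer and matched concentrations, pass stock and reaction through one column capable of resolving 110, 220 and 440 kDa. Submit the treated peak if it tracks the stock, whatever the gel showed. With a mixture, pool only well-resolved whole complex, and give up only if there isn't enough. Your denaturing gels needn't mean failure either, since a tiny or lysine-free interface offers little to bridge.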